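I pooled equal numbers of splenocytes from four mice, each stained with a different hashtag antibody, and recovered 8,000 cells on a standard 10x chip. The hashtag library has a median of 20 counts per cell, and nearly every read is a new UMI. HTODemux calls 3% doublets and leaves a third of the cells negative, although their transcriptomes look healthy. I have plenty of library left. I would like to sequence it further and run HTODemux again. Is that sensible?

Yes, go ahead. Extra tag reads become a risk when a library already has hundreds of counts per cell and is pushed toward thousands, where HTODemux and GMM-Demux can increasingly call singlets doublets. That would be a reason to move to demux_tags or deMULTIplex2. Your median is 20, well short of the roughly 100 at which most callers work well. Many of your negatives probably just have too few counts to classify, and the scarcity of duplicate reads shows that there are more molecules to find.

1. Order enough sequencing to bring the total to about six times your current hashtag reads. Allowing for some duplicates, that should put you near 100 counts per cell.

2. Combine the reads from both runs and count UMIs once. Adding two finished count matrices would count some molecules twice.

3. Keep the same 8,000 cell barcodes, apply the usual centred log-ratio normalisation, and run HTODemux with your existing settings.

4. Look at the distribution of each hashtag. Each should show a positive population distinct from background, and the four mice should contribute similar numbers of singlets.

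5. Make the routine comparison with loading. A standard chip gives about 0.8% doublets per 1,000 recovered cells, or 6.4% here. With four equal samples, three quarters of those contain two different tags, so expect about 4.8%. A rise from 3% toward that figure is what you should see as real second tags become detectable.

6. Confirm that the negative fraction has fallen. If many negatives remain and one mouse is underrepresented, inspect that antibody's staining.

7. Remove the doublets and remaining negatives, and carry the singlets into your expression analysis.

Nothing you describe calls for a different caller. Your library is undersequenced, and sequencing it further is the right remedy.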